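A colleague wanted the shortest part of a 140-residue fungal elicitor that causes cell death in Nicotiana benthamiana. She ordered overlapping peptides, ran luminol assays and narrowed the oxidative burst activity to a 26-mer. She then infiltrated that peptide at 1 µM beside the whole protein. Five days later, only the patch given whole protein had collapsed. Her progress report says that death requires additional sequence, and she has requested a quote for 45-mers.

Review: The green patch does not establish that sequence is missing. A free peptide can trigger the burst without killing, yet kill when fused to His-tagged maltose-binding protein (MBP). She should purify that exact segment as an uncleaved His-MBP fusion and infiltrate it at 1 µM beside equimolar peptide, MBP and full-length fusion. It counts as inactive at that dose only if its intact fusion repeatedly resembles MBP while a longer fusion kills. Evidence covers just one family, but unless her free peptide kills reliably, she should map death with fusions and reserve peptides for the burst.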